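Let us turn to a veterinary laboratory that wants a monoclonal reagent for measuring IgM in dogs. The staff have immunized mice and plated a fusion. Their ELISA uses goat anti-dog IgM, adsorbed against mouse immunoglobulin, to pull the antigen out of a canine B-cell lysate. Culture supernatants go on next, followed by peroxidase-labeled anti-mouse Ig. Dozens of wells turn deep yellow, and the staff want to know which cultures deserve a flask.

Ask yourselves what the color proves. It proves that mouse antibody stuck. Now, μ chains resemble one another across mammals, and an adsorbent made mostly of IgG can leave anti-μ antibodies behind. The coat may therefore hold any mouse IgM, making every IgM secretor look like a winner.

So add a second screen that is blind to IgM. Use protein G-HRP, on plates coated with F(ab')2 capture antibody, because protein G binds whole goat IgG. Keep the first screen too, as it catches weak IgG hits. Isotype the positives, repeat them without lysate, and favor those that need lysate and appear in both screens. Confirm these on purified dog IgM and on cells with and without IgM. Any IgM-class clones must be judged on directly coated antigen.

I am extrapolating from slim evidence with anti-human serum, so test your own lot. Unrelated mouse IgM that lights up coated wells without lysate, but leaves uncoated wells blank, exposes the problem. With protein G, that signal should vanish while a known IgG binder still shows.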